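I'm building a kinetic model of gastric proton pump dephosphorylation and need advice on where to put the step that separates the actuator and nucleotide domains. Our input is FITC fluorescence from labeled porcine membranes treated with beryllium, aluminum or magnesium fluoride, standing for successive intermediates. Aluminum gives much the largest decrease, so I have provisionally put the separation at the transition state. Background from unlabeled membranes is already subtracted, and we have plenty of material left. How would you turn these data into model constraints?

Constrain the model with beryllium fluoride, magnesium fluoride and phosphate-generated E2P, and remove the aluminum amplitude and rate. Aluminum fluoride can cause heavy, apparently nonspecific loss of FITC emission, whereas real changes are below about 10%. Your model would turn that loss into a domain movement. Unlabeled background contains no dye to quench, and a fluoride-free control contains no complex, so neither exposes it.

1. Prepare separate stirred cuvettes with about 7 µg/mL labeled membranes in potassium-free buffer containing 1 mM MgCl₂, at pH 7.0 and 37 °C. Record baselines with 495 nm excitation and 515 nm emission.
2. Phosphorylate the first with 5 mM MgCl₂ and 5 mM phosphate. This reference should brighten over a minute or two.
3. Treat the second with 1 mM BeSO₄ and 4 mM NaF. It should brighten comparably in seconds.
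4. Treat the third with 5 mM MgCl₂ and 10 mM NaF. It should dim with a half-time of roughly a minute. Follow it for at least seven half-times.
5. Allow for dilution and drift, calculate 100 × (plateau − baseline)/baseline, and compare each sign and amplitude with the reference.
6. Compare each half-time with that of inhibition or phosphorylation, looking for agreement within about twofold. Measure activity with p-nitrophenyl phosphate, because the label blocks ATP binding. Inhibition alone cannot vindicate aluminum fluoride, which inhibits even while it quenches.
7. Try every complete mixture on free dye and denatured labeled membranes while tracking pH. Any response signals interference. The quenching mechanism is unsettled, and lower aluminum doses need testing, so reinstate aluminum only if a fully inhibiting dose passes. Do not use these responses as subtractable blanks.

If the expected pattern holds, place the separation somewhere between E2P and the product state. Narrowing it further requires independent evidence on the aluminum state, preferably structural. Leave luminal gating unconstrained by these traces.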